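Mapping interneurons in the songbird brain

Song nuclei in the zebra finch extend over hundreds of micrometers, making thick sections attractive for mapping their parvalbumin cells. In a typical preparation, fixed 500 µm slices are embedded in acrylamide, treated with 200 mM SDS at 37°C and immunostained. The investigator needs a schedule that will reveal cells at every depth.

Clearing until transparent is customary, but labeling can deteriorate first, probably through epitope damage. Expect the best staining after one to two days, and shallower staining by three. Laboratories disagree, so verify this in finch tissue. Clear matched slices for one, two and three days, stain for 18–24 hours, and image identically. In each plane, subtract mean background from mean intensity within segmented cells. Choose the duration that keeps this signal above half its peak deepest, provided cells remain bright, because epitope loss can imitate good penetration.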